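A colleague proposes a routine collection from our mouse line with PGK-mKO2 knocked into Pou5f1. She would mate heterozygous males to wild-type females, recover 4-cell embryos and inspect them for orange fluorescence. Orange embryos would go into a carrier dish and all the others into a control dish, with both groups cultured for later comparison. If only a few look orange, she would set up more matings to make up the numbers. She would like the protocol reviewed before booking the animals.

The collection is fine, but the sort comes too soon. Paternal PGK-mKO2 at Pou5f1 is weak in mouse embryos until the 8-cell stage. At four cells, a dark embryo cannot be counted as wild type. If hardly any carriers were visible, nearly half of her control dish would be carriers, and more matings would leave that proportion unchanged.

She should culture the embryos unsorted and separate them from the compacted morula stage, on embryonic day 2.75. This is a workable time, though it comes without a known rate of missed carriers.

Her first collection should therefore serve as a pilot. She should keep embryos individually, photograph them at fixed settings on day 2.75 and daily through the late blastocyst stage, and write down bright or dark before genotyping each by PCR. Agreement at the first session supports sorting then. Agreement only at later sessions means sorting later or genotyping every embryo, and no agreement means changing markers.

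Approve the matings, with the sort moved to compacted morulae and the pilot done first.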